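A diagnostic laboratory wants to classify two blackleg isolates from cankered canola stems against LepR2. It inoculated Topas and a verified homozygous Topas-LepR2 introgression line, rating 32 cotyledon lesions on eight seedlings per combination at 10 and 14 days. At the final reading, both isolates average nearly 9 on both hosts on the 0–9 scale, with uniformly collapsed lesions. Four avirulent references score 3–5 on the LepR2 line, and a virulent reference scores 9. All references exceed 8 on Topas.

A hasty verdict of "undetermined" would throw away a sound answer here, as we can derive from how a lesion forms.

First, the fungus must infect. Poor inoculum or a generally restrictive host lowers scores, so disease on the parent must exceed about 8. Both isolates meet that condition.

Second, the resistance gene must recognize the isolate, and third, the plant must respond strongly enough to contain it. A large lesion therefore means either that recognition failed or that the response was feeble. The latter occurs in weak backgrounds, such as some Westar-derived lines, where certain avirulent isolates reach 7 or 8 while others remain contained. High scores on such lines require retesting in a strong background.

It follows that a high score identifies virulence once a feeble response is excluded. Here the gene is already in Topas, which expresses it strongly, and several avirulent references separate clearly from the virulent one.

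The ordinary comparison with the parent therefore holds. Report both isolates as virulent on LepR2 in cotyledons. No second background is needed.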